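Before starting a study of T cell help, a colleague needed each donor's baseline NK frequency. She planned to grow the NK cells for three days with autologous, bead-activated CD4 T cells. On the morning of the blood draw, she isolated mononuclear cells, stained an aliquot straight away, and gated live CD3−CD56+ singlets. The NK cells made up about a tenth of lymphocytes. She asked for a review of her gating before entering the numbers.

Keep the CD3−CD56+ gate and record the frequencies as they stand. That gate becomes unreliable when NK cells have been cultured in direct contact with activated T cells, because they can pick up surface CD3 and be discarded as T cells. This aliquot came from fresh blood and was stained before any culture began, so that concern does not apply. Its CD3+CD56+ events should be excluded as usual, since they are mostly T cells that express CD56. The baseline count needs neither a tracking dye nor a wider gate.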